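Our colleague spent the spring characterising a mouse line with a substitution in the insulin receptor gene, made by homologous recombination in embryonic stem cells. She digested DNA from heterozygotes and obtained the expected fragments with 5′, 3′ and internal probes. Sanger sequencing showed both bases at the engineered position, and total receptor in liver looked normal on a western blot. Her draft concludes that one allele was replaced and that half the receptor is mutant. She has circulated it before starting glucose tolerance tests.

The conclusion goes beyond the data. A tandem duplication larger than the probed fragments can keep a normal copy beside the mutant one. The untargeted chromosome supplies normal bands and the normal base anyway, so her checks would still pass. How often this happens is unknown, but either of the first two steps will test her line, and they matter most.

1. She should breed homozygotes, or cross to a null in which the assayed region is absent or distinguishable. Replacement leaves no normal band. Targeted, null and normal bands in one animal reveal an extra copy. Homozygotes with a duplication resemble heterozygotes, so their apparent absence requires a dosage check before any claim of lethality.

2. She can measure dosage now by quantitative or digital PCR. Copy number equals 2 × (target/reference in a carrier) ÷ (target/reference in wild type). Replacement gives two copies at 1:1 normal to mutant, while a retained copy gives three at 2:1. Sanger peak heights are too rough for this.

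3. If either result is abnormal, she should sequence the genome, preferably of a homozygote. A duplication predicts doubled depth and about half mutant reads. Depth boundaries and junction reads give its extent and orientation.

4. To learn which copy is mutant, she should choose a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and compare them with a pulsed-field Southern blot.

5. She should then establish what the rearranged allele makes in homozygous or knock-in/null tissue, by sequencing cDNA and using targeted mass spectrometry with labelled normal and mutant peptides. Neither total receptor nor transcript ratios give the mutant protein fraction. She should also look for other duplicated genes, including intronic ones, that could affect glucose handling.

For now, her draft can state only that the mutation is present and the fragments fit correct targeting.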